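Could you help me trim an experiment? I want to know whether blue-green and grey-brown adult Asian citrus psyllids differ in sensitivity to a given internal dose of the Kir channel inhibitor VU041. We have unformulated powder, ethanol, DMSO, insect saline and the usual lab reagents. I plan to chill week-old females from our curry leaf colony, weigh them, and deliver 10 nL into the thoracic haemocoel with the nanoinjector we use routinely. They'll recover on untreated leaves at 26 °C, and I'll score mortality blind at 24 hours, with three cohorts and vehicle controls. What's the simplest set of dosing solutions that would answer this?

Injection removes cuticle penetration from the comparison, and weighing lets you correct for size differences between the morphs. Age, sex and host plant are already matched. Differences in detoxification could remain, but those count as sensitivity to an injected dose, so you do not need synergist treatments.

The tempting simplification is to dilute a DMSO stock into saline. However, VU041 is lipophilic, and 10 nL is very little liquid. Even a 100 µM solution delivers only one picomole, well under a nanogram, and much stronger aqueous preparations risk precipitating in the tube or needle. Both morphs could then show the same low mortality simply because neither received much compound, and vehicle controls would not reveal that.

Neat solvent carries far more, at a cost. Ethanol evaporates readily at a fine tip, making delivery erratic. DMSO is easier to meter, but 10 nL is roughly 2% of the mass of a half-milligram psyllid, which could itself be harmful. The compound may also come out of solution on meeting haemolymph, so a shared plateau at partial mortality would not demonstrate equal sensitivity. That is why I would not trim this to a single dose.

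I would use one DMSO stock and four threefold dilutions in DMSO, plus DMSO alone, making six solutions in all. Aim for about 100, 33, 11, 3.7 and 1.2 mM, starting lower if the stock will not dissolve completely. Drop the ethanol and saline series, give both morphs the same solutions, and compare mortality curves against dose per milligram.

Before committing three cohorts, inject a small batch of each morph with vehicle and the top dose. Proceed if vehicle mortality stays around 10% or less and the top dose kills most insects; if the vehicle fails, reduce the injection volume for every group. I am reasonably sure this is the simplest workable set, with DMSO tolerance the main uncertainty.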